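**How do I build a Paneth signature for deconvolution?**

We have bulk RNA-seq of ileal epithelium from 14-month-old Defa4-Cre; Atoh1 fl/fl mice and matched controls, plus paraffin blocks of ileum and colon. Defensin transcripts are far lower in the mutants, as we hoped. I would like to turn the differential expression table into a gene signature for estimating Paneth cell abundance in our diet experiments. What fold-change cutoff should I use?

Most people would take the most downregulated genes, but that signature would probably track goblet and enteroendocrine cells too, whatever the cutoff. As this cross ages, secretory loss can broaden across the small intestine while sparing the colon. Evidence is sparse and comes from inflamed mice, so check your blocks: count MUC2 and chromogranin A positive cells against control ileum, using each animal's colon as a staining control. If they are depleted, your contrast describes general secretory loss. Build the signature from sorted Paneth cells or validated 6–10-week-old mutants instead.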